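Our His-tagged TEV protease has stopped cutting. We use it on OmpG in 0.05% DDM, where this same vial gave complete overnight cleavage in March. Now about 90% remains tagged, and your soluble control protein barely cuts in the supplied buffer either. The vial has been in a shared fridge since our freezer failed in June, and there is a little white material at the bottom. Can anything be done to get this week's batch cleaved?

Yes, but you need fresh enzyme. Failure on the soluble control, plus the precipitate, points to TEV that has died in the fridge. Your OmpG is probably fine.

1. Get a new vial or borrow some, and check it on the control for an hour or two.
2. Add it to the same batch at 1:20 by mass, with 1 mM fresh DTT or 0.5 mM TCEP, overnight at room temperature. Keep the DDM.
3. Confirm cleavage on a gel using boiled samples, then remove TEV and uncut OmpG on nickel resin.

If you must wait, OmpG should keep for several days at 4 °C. Spinning the old vial and trying plenty of supernatant with fresh DTT is a long shot, so risk only an aliquot. Store the replacement in single-use aliquots at −80 °C.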